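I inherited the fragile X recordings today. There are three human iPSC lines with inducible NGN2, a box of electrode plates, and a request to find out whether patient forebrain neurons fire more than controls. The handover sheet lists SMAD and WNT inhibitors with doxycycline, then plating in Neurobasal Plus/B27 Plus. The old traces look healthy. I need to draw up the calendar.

Freshly induced neurons can still change regional identity, and their traces will not tell me if they have. Plating directly into Plus would steer mine posteriorly, however well I patterned them.

My calendar therefore needs a full week after replating in ordinary Neurobasal with retinoid-free B27, with Plus starting only afterward. Those inhibitors achieve little alongside doxycycline, so I will book six days of BMP, MEK and WNT inhibition ahead of induction. Few lines support this timing, so I will check for abundant FOXG1 and TBR1 and low HOXA1 two weeks after plating.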